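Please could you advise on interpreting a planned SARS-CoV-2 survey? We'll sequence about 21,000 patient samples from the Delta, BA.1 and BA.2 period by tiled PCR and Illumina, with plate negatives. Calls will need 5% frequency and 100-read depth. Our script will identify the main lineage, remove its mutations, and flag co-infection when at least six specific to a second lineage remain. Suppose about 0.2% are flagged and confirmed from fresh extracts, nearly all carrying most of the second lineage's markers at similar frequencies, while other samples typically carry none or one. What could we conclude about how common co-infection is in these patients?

Tiled PCR amplifies whichever viral genomes are in a sample, so a mixture of two lineages gives mixed bases at the sites that distinguish them. Delta, BA.1 and BA.2 differ from one another at dozens of positions. A real second infection should therefore bring a large set of its markers at broadly similar frequencies, whereas sequencing errors and within-host mutations produce only the occasional match.

That bears on whether your count depends on choosing six as the cutoff. It would if many samples had around four to eight markers, because a small change in the rule would then move many of them in or out. You describe two well separated groups, with background samples typically at zero or one and nearly all flagged samples carrying most of the second lineage's set. Moving the cutoff a few either way would change very few calls. The coherent frequencies support real mixtures, and confirmation from fresh extracts, together with clean plate negatives, argues against contamination during extraction or library preparation.

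You could conclude that detectable co-infection between these lineages occurs but is rare, at about 1 in 500 sampled patients, assuming one sample each. That is roughly 42 cases among 21,000, with an approximate 95% confidence interval of 0.14% to 0.27%.

State the figure in terms of what the method measures, which is two distinguishable lineages present at sampling, with the minor one contributing at least about 5% of reads at adequately covered sites. Fainter mixtures and two infections with the same lineage fall outside that definition. It is also an average over the survey, and the rate should be higher in weeks when two lineages were circulating together. So defined, about 0.2% is a sound estimate for these patients.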